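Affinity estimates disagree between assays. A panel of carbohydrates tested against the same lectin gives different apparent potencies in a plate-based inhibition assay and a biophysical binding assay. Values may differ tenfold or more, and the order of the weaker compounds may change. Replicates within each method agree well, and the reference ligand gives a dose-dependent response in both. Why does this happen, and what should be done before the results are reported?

Usually the assays are measuring different things. A plate IC50 depends on competition with a multivalent surface, so it changes with coating density, lectin concentration and washing, whereas a solution Kd more closely reflects intrinsic affinity. Tenfold differences are common, and good replicates do not exclude systematic bias.

First express each potency relative to the reference ligand. If the methods then agree, the difference is mainly one of scale. Otherwise, check the following:

- Weak compounds often give incomplete curves, making their order unreliable. Extend concentrations to about ten times the midpoint, or report a limit.
- Multivalent ligands can gain potency through avidity or cross-linking. Compare them per sugar unit, and repeat with less coating and lectin.
- Conditions may differ. Match pH, calcium and temperature, use the same stocks, and confirm that longer incubation changes nothing.
- Concentrated sugars can cause refractive index shifts, dilution heats or inhibition through trace contaminants. Include matched blanks and a sugar confirmed not to bind in solution.
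- A sugar that binds well but inhibits poorly may occupy a separate site, since inhibition reports only on sites holding the plate's ligand. Repeat the binding measurement with the reference ligand saturating throughout. Independent binding should persist.

Retest the reference and two or three discordant compounds by a third method, such as NMR titration for millimolar binders or ITC for tighter ones.

Report IC50 and Kd separately, with conditions, confidence intervals and relative potencies, and don't call a compound a non-binder from inhibition alone. Avoid a Cheng-Prusoff conversion unless simple equilibrium competition holds, and group weak compounds together where their order depends on the method.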